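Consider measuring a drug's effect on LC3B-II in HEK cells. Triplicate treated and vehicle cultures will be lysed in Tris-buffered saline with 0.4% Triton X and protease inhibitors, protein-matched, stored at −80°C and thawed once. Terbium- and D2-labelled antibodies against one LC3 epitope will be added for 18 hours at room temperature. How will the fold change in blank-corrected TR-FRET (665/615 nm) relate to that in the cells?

Terbium transfers energy to D2 only over distances of roughly 10 nm or less. Because both antibodies recognise one epitope, a single LC3B molecule can bind only one of them, and FRET requires neighbouring LC3B molecules. Soluble LC3B-I is dispersed and contributes little, whereas lipidated LC3B-II is concentrated in membrane-derived clusters that bring donor and acceptor together. Dividing the 665 nm emission by the 615 nm emission corrects for well-to-well optical differences, and subtracting the blank removes donor bleed-through and other reagent background.

Since the signal depends on clustering, it is reasonable to ask whether freezing could disturb it. To distort the fold change, storage would have to erase much of the signal or affect treated and vehicle lysates differently. At −80°C, proteolysis and enzymatic delipidation are effectively stopped, and a single thaw is brief beside the 18-hour incubation that follows. Freezing does not break the covalent lipid anchor, and the membranes have already been exposed to detergent, which perturbs them more than one freeze is likely to. Both sets of lysates also share the same buffer, protein concentration and handling, so any modest loss should be proportional and cancel. For example, if true signals of 300 and 100 each fell by a tenth, 270 over 90 would still be threefold. One freeze and thaw is therefore no reason to expect a different result.

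**The fold change in blank-corrected TR-FRET should track the fold change in cellular LC3B-II at harvest**, in the same direction and at approximately the same size within the assay's linear range. Divide the mean corrected ratio of the three treated cultures by that of the three vehicle cultures. A drug that doubles LC3B-II should give a value of roughly two, and one with no effect should give about one.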